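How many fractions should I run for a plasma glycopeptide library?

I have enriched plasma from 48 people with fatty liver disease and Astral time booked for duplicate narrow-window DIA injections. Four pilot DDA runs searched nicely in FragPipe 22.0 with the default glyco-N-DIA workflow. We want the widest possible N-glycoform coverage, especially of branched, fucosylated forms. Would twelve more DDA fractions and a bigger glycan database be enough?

Best answer: No number of fractions will be enough with those defaults. The workflow writes a glycan to the library only if it has a UniMod identifier. Everything else appears in your search results and is then discarded, so you may lose close to half of what you identify. A bigger database feeds the same filter.

Your largest gain will come from searching the DIA files themselves.

1. Set the precursor range from your pilots. A reasonable Astral starting point is m/z 955–1655 with 3 Th windows, 4 ms injections and 30% normalized collision energy. Wider windows mix more precursors, and higher energy sacrifices informative Y ions.
2. Search in Byonic, letting it calculate precursor mass and charge from MS1. Allow two precursors per scan, 10 ppm precursor error and 20 ppm fragment error. Filter each run to 1% FDR and require detection in both injections. Expect perhaps twice the default library's matches. DIA-Umpire plus MSFragger gives only about a quarter of the direct yield, and passing DIA to MSFragger as DDA barely works.
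3. If you need a library for quantification, audit it first. Collapse the accepted DDA identifications and the export to unique peptide-glycan pairs. Divide exported by identified pairs, overall and per composition, and look up vanished compositions in the builder's UniMod table.
4. Try extending that table or using a builder that takes arbitrary masses. Both fixes are untested, so audit again and confirm that restored glycans receive quantities. Failing that, report direct-search coverage and say that only a subset was quantified.
5. Check Y ions and monoisotopic peaks for your fucosylated hits. Two fucoses sit just 1.02 Da from one sialic acid, and oxidation mimics the hexose-fucose difference.

These expectations rest on limited evidence, with search settings that differ between engines, so try your own pool first. Byonic's peptide-level FDR does not guarantee the glycan, and it will miss some library hits.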